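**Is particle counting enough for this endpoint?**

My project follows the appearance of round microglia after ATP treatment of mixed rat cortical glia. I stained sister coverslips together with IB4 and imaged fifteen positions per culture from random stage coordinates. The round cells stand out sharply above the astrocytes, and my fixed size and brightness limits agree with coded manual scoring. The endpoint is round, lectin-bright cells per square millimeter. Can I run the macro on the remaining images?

**Best answer**

Go ahead and run it. IB4 causes trouble in mixed cultures when it is used to estimate all microglia, since ramified cells may be too faint to distinguish from the astrocyte layer. That job calls for Iba1 or CD11b. Your endpoint includes only the round, bright subset, which is what the lectin shows well, so faint ramified cells take nothing away from it. Keep your validated settings, divide each culture's count by its imaged area, and label the graph as the density of round, IB4-bright cells.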